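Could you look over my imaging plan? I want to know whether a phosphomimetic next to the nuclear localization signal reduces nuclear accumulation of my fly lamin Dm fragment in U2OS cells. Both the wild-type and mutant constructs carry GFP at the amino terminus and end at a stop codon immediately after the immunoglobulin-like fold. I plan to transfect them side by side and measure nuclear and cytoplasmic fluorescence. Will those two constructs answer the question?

Yes, they will. The case that calls for more constructs is a lamin that retains its carboxy-terminal CaaX farnesylation motif. With full-length fly B-type lamin in human cells, that motif can make up for much of a mutant's failure to accumulate in the nucleus. Your stop codon comes before the motif, so neither protein can be farnesylated there, and that compensation cannot occur.

Go ahead with the direct comparison. Transfect both plasmids into the same batch of cells, add a DNA stain to define nuclei, and keep the imaging settings constant. Score about 200 cells per construct at 24 and 48 hours. Count a cell as nuclear or cytoplasmic when that compartment contains at least 75% of the signal, and as mixed otherwise. Compare cells of similar brightness, and watch for loss of the brightest ones by the second day.

Your wild-type fragment is the correct reference, even if its rim is weaker than that of full-length lamin. Run the pair you have and report the result as nuclear accumulation of that fragment.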